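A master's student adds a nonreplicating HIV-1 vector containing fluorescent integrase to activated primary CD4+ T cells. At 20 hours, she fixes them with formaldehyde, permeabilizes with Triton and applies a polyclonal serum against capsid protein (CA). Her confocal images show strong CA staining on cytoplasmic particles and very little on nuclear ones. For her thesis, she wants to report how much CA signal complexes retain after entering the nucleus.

**1. Do her images show that nuclear complexes have shed their CA?**

They do not. The host protein CPSF6 coats nuclear capsids and excludes even polyclonal antibodies. Cytoplasmic particles need no unmasking, so they cannot serve as a positive control. Efficient detection in her cells, as in SupT1, takes both PF74, which competes off CPSF6, and methanol. Either is enough in HeLa-derived cells, which is why every cell type, including macrophages, needs its own test.

**2. How should she repeat the experiment?**

At 18 hours, she should add 15 µM PF74 to one culture and DMSO to another for 2 hours at 37°C. She attaches the cells to coated glass without removing the drug, fixes in 4% formaldehyde for 15 minutes and washes. Next come 10 minutes in ice-cold methanol, a PBS wash, blocking and antibody staining. She should not assume Triton can substitute.

Her pilot should include no treatment, PF74 only, methanol only and the combination. It must show that the marker tolerates methanol and that PF74 clears CPSF6 from nuclear spots without changing extranuclear CA intensity. CPSF6 removal by itself does not demonstrate access.

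She then segments integrase spots in three dimensions, which keeps CA-negative complexes in the data. Each spot's mean CA intensity is divided by the average for glass-bound virions in the identically stained DMSO sample.

**3. What limits her interpretation?**

Values near 0.5 are expected at the nuclear envelope, because only half of virion CA builds the capsid. Nuclear values may pass 1 when capsids cluster, so brightness establishes neither CA per capsid nor intactness.

PF74 can itself open capsids, expose viral DNA and drive complexes from speckles. She should study those properties without it and use the shortest pulse she can validate. She should also compare spots per nucleus with DMSO, since some labs see them disappear and others do not.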